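A neuroscientist using the mouse line Aldh1l1-CreERT2 would naturally assume that an astrocyte driver leaves the nerves of the tongue untouched. However, the Schwann cells sheathing those nerves express Aldh1l1 as well. The targeted protein can fall there, in tissue that might have been chosen as a control.

A cell biologist may likewise take O4 staining as proof that rat fat stromal cells have become myelin-forming cells. But the reprogramming factor Sox10 induces O4 by itself, in incompletely converted cells. Both workers have relied on an exclusivity established somewhere else.

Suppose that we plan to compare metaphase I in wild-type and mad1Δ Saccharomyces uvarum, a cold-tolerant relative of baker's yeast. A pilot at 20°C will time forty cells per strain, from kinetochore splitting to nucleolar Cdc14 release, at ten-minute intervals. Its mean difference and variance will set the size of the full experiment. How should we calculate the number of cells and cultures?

Any calculation will inherit the definition of the endpoint, which is a lone marker transplanted into an unexamined background. If that marker also labels a second state, replication only makes the wrong estimate more precise. Release here resembles O4, appearing perhaps before the transition that it is meant to certify. The pilot could exaggerate the shortening and lead us to plan too small a study.

In S. cerevisiae, mad1Δ and mad2Δ cells, but not mad3Δ, often release Cdc14 before splitting. The mechanism is unknown, and S. uvarum may differ. Plot release time minus splitting time for every pilot cell, keeping negative values, which would expose the reversal. Build Rec8-GFP strains too, and if bulk Rec8 loss accompanies poleward separation, adopt it as anaphase onset. Because the cerevisiae mutants take longer from prophase exit to splitting, yet have a shorter metaphase, measure these intervals separately. Then calculate the sample size for each from its variation within and between cultures.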